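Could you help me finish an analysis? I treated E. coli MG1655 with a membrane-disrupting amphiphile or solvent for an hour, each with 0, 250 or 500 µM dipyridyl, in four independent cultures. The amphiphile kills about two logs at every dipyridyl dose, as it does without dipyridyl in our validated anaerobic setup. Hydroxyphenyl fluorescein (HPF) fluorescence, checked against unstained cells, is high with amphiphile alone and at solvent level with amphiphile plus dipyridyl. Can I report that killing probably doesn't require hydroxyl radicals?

Yes, you can. Failure to rescue is misleading when dipyridyl has not suppressed radicals in the treated cells. With a membrane-active compound, it can even raise the signal and the killing while being harmless alone. Findings differ among compounds, so each needs checking. Your co-treated cells fluoresce at solvent level, which settles that concern, and your anaerobic result agrees. Go ahead with the usual analysis.

1. For each culture and dipyridyl dose, calculate log10(colony count without amphiphile / colony count with amphiphile), using counts per milliliter.
2. Plot the four values at each dose with their mean and confidence interval, so readers can see how much protection the data could allow.
3. Show the HPF measurements and anaerobic log reductions alongside them.
4. Write: "Dipyridyl returned the HPF signal to baseline without reducing killing, and killing persisted without oxygen. Hydroxyl radicals are therefore probably not required under these conditions."

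Mention in your methods that HPF is not perfectly specific. You need no further experiment for this claim.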